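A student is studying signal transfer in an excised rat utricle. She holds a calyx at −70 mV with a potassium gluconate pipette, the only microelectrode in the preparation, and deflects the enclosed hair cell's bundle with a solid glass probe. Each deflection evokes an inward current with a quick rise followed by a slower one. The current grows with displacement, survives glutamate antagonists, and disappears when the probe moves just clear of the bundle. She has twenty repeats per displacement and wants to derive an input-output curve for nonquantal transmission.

Average the repeats, subtract the baseline, and plot calyx current against displacement in the usual way.

Similar currents need extra scrutiny when a K+-filled pipette delivers voltage commands to the hair cell. If that electrode loses its seal, it can eject K+ onto the calyx and imitate both phases, so its own record must show membrane capacitance and voltage-gated currents. Here a solid probe delivers the stimulus, and the only pipette stays at a fixed voltage. That source of stimulus-locked K+ is absent, and the analysis follows from how the signal arises.

1. Deflection x opens transduction channels and depolarizes the hair cell, which acts on the calyx. Each sweep can therefore be written I(t) = B + R(x,t) + n(t), where B is holding current, R is the response, and n is noise.

2. Before the stimulus, R is zero. The mean over that interval estimates B, so subtract it from each sweep. Apply the normal criteria for stable holding current and series resistance.

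3. The response repeats with the stimulus, while independent noise does not. Averaging N sweeps preserves R and divides the noise standard deviation by √N, or about 4.5 for twenty repeats.

4. The two phases develop at different rates, so measure them in separate windows. Take one just after the quick rise and one at the end of the deflection, keeping both fixed across displacements. The early value approximates the fast component, and late minus early approximates the slow one.

5. Plot each against x, with standard errors across repeats. Because transduction saturates, a sigmoid is a reasonable description. If the points support it, fit R(x) = C + A/[1 + exp(−(x − x0)/s)], where C is an offset, A the range, x0 the midpoint, and s the slope factor.

The curve describes the whole path from bundle to calyx. Dependence on bundle contact and persistence under glutamate block support her nonquantal reading.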